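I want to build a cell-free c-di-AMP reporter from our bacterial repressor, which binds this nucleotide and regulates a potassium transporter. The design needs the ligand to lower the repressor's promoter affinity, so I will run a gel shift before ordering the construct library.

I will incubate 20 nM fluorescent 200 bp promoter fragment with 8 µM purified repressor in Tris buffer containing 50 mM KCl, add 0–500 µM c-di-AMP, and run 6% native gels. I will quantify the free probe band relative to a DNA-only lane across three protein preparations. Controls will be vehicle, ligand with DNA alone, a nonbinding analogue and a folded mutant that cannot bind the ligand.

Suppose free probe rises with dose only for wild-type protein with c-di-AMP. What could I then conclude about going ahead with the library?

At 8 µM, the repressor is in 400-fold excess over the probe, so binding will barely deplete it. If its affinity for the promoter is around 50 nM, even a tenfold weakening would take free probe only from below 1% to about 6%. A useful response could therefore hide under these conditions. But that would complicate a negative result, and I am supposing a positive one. For that result, I need to ask where the probe was before it became free. So much protein in only 50 mM KCl, with no competitor, could coat a 200 bp fragment and precipitate it. That DNA would stay in the tube or the well, and my measurement would count it as bound. If c-di-AMP merely kept the protein soluble, free probe could rise with little change in promoter affinity. The mutant and analogue would still be negative, because that effect also requires the ligand to bind. Three preparations could all reproduce it.

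I could therefore conclude that the ligand acts through its pocket, but not that it weakens promoter binding, and I will hold the order. I will image whole lanes, including the wells, and compare free probe, discrete complex, well signal and missing signal against the DNA-only lane. I will also measure affinity in solution after spinning out precipitate, titrating repressor from low nanomolar levels with and without ligand. I will order the library only if soluble complex is lost and the binding curve clearly moves to higher protein concentrations.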